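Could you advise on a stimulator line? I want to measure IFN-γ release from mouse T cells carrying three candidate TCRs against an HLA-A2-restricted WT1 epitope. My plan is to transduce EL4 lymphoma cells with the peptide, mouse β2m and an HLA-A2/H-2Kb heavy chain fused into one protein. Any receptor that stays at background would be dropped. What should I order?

Order a different fusion, and add a control before dropping anything. For NY-ESO-1 on B16 melanoma, hybrid trimers containing mouse β2m and either Y84A or a disulfide trap leave T cells unresponsive, although those cells kill peptide-pulsed targets well. A version combining the human β2m leader, human β2m, native Y84 and H74L elicits both killing and cytokines. Neither outcome is established for WT1 on EL4, so start from that version and verify recognition.

The order is human β2m leader, WT1 epitope, 15 glycine-serine linker residues without cysteine, mature human β2m, 20 glycine-serine linker residues, then the membrane-anchored hybrid with Y84 and H74L (mature numbering). Also order an irrelevant-epitope version and the untethered heavy chain.

Check surface human β2m. Then pretreat trimer cells and untethered-hybrid cells with IFN-γ, pulse the latter with WT1 peptide, wash both, and measure killing alongside cytokine release. Specific killing confined to pulsed cells implicates your fusion, and any TCR showing that pattern stays on your list.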